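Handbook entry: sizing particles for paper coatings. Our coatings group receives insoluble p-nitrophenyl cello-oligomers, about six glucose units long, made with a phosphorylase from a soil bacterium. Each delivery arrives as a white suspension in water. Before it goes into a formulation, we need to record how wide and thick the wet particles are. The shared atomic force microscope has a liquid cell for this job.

1. Cleave fresh mica, because it shows rigid sheets. Graphite may seem suited to the aromatic label, but gives soft, rounded, poorly tracked features of misleadingly similar height.
2. Spread 60 µL at 4 mg/mL over 1 cm² and air-dry for 16 hours. Dilute, never-dried deposition is untested.
3. Rinse with deionised water to remove loose material, then rehydrate in 50 mM sodium acetate, pH 5.0.
4. Tap gently, because sheets can move.
5. Record dimensions as mica-bound, dried and rehydrated. Evidence is limited, and preparation may alter the particles.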